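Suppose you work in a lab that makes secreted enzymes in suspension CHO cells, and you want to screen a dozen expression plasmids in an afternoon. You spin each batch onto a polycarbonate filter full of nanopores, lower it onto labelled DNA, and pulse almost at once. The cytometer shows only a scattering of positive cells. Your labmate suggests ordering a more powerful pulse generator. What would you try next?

I would try a different surface. The centrifuge gets cells onto the filter, but they probably must also stick quickly to seal its pores. In INS-1 cells, plain polycarbonate delivers poorly on this timescale, as do PVP and, on thinner evidence, fibronectin. Alumina works dramatically better.

So put about 12 nanometres of alumina on some filters by atomic layer deposition at 90 °C. Pulse coated and original filters identically, after the same short wait, and measure the label immediately. That tells you whether the benefit carries over to CHO cells before you buy anything.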